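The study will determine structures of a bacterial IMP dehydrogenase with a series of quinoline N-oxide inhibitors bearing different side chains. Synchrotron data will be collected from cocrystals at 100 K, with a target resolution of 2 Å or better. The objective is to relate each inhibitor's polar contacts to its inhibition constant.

Ligand connectivity will be assigned from omit density before contacts are tabulated. Such inhibitors can appear with oxygen relocated from nitrogen to carbon, and restraining them to the synthesized form would disguise an error of approximately 2.5 Å.

For every complex, a difference map will be computed prior to ligand placement, with site waters excluded. Ring shape and side-chain density will establish orientation and exclude flipped poses. Oxygen density contiguous with nitrogen will be scored as intact, density 1.2–1.4 Å from an adjacent carbon as migrated, and absent density as indeterminate.

Suspected migrations will undergo identical refinements of both isomers under their respective restraints (approximately 1.30 Å for N–O and 1.24 Å for quinolone C=O). Selection will rest on local difference features, oxygen B-factors and hydrogen-bond partners, because R-free is insufficiently sensitive.

Contacts made by migrated oxygens will be left out of the potency analysis. Indeterminate ligands will retain the supplied connectivity, with the uncertainty noted. All others will be deposited as the density-supported species, and every entry will specify both the compound added and the compound modeled.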